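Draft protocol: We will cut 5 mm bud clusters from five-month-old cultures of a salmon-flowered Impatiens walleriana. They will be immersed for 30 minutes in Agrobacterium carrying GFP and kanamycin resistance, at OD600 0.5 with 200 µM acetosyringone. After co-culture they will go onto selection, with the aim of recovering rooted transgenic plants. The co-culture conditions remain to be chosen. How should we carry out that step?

Comments: The blank includes a stopping time, and such blanks tend to be filled with whatever works for familiar, rapid cases. Slower cases are then cut off before they can succeed. In veterinary diagnostics, a strip that detects a bacterium's gas production is normally read at three days, so sluggish producers that would darken it by day five are assigned to the non-producing type.

Your equivalent would be the customary two or three days of co-culture. You would get few fluorescent shoots or none, and might decide that the cultivar is unresponsive.

Impatiens bud clusters need six or seven days, after which about 30% express GFP. This is an unexplained observation from limited evidence, so your cultivar may differ. Co-culture is normally brief to prevent overgrowth, but nearly dry paper restrains the bacteria here for up to ten days. I would write:

1. Remove the suspension by pipette.
2. Arrange ten clusters per 100 mm dish on filter paper moistened with about 40 µL of inoculation medium, without agar.
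3. Keep them dark at 24°C for six days, checking for drying and overgrowth.
4. Move them directly to multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin.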